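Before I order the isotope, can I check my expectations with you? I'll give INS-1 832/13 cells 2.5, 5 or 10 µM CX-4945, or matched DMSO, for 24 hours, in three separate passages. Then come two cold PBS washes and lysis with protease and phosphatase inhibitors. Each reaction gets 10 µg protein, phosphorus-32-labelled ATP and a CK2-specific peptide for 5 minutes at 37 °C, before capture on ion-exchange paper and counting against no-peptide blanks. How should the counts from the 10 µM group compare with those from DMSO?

Let's follow the drug from the dish to the reaction tube, because CX-4945 is a reversible, ATP-competitive inhibitor and we could lose it along the way. The washes remove the medium, but brief, cold washes should leave much of the intracellular and protein-bound drug behind. Lysis and assay then dilute what remains.

As a rough estimate, 10 µg of protein represents 0.05 µL of cell volume, so a 50 µL reaction dilutes it a thousandfold. If the cells held around 10 µM, we would have about 10 nM in the tube. The inhibition constant is about 0.4 nM, and with a typical 50 to 100 µM ATP, half-inhibition needs roughly 2 to 5 nM. We would therefore still have substantial inhibition. To erase it, we would need to lose well over nine tenths of that drug, which is unlikely with two quick cold rinses. Serum binding could lower our estimate, while accumulation in cells would raise it.

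Could a day of treatment instead leave less CK2 protein? To account for a large fall in counts, most of the enzyme would have to disappear relative to total protein. CK2 is fairly long-lived, and this drug generally inhibits it without much depletion, so that is unlikely to dominate. It would also push the counts in the same direction. A blot for the catalytic subunits would check it.

From there, the labelled phosphate goes onto the peptide, which the paper retains provided it has the usual basic residues, and the blanks subtract labelling of lysate proteins.

We should expect clearly lower blank-corrected counts at 10 µM than with DMSO, roughly a fifth to a half of control, with the lower doses probably in between. Keep wash times, lysis volumes and ATP constant, because the exact percentage depends on drug carried into the assay and will not equal the inhibition inside living cells.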